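When does a negative result describe only the test? An antifungal that blocks unsaturated fat synthesis can seem useless against Cryptococcus in ordinary air, yet inhibit it at the carbon dioxide level of tissue, possibly because the gas alters the fungal membrane.

Grey mould mutants with weak protection against reactive oxygen infect detached tomato leaves almost normally, but falter on attached leaves of other plants. The tomato may put up less resistance, though that remains untested. In both cases, the setting conceals something real, possibly because it is too undemanding.

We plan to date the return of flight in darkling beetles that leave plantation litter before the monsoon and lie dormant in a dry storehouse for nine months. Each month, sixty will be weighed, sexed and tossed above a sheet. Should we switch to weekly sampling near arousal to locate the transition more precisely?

The schedule rests on a test lacking the circumstance that normally draws the behaviour out, and such tests understate ability. Tossing stands where ordinary air and the tomato leaf stood, while rain is the omitted challenge. Weekly samples might precisely date a return of willingness, which would be misreported as recovery of flight.

Dormant darkling beetles can be quite unresponsive to tossing while still able to fly. Wetness provokes them, probably because they seek dryness. Set an earthen tile in a tray, add water to half cover it, and keep its wet top clear of the walls. Each month until after arousal, test batches of about twenty for a fixed time, reporting fliers out of the number tested and recording water entries separately. Add weekly samples only if this series shows a transition to locate.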